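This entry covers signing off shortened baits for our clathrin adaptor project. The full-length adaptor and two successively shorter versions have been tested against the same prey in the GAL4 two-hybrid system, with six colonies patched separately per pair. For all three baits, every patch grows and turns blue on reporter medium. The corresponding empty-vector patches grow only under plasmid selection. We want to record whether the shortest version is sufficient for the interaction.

Co-transformants carrying the same plasmids do not always behave alike, and some real interactions activate the reporters in only about 5–20% of colonies. When a construct gives blank or occasional patches, it therefore takes 50–100 individually scored colonies to judge it. In this series every patch responds, the controls are clean, and no conclusion rests on a negative. Six colonies per pair are enough, so use the ordinary sign-off.

1. Check the plate lacking tryptophan and leucine for growth at every position. A blank control on reporter medium is informative only if living cells were transferred.

2. Verify that the reporter plate also lacks histidine and adenine and contains X-α-Gal. Requiring both growth and blue colour guards against mistaking one leaky reporter for an interaction.

3. Photograph tests and controls on the same day, three to five days after patching. Unequal incubation can create apparent differences.

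4. File the result for each bait with empty prey vector, and for the prey with empty bait vector. Every truncation needs its own control because shortening a protein can expose an activating region.

5. Enter the counts as positives over viable colonies tested. This lets later readers see that the response was uniform and how many colonies support it.

6. Repeat at the same scale from an independent transformation. Colonies on one plate share any mistake made in setting up that transformation.

7. If the repeat agrees, record the shortest version as sufficient for the interaction in yeast. Do not claim that it binds as tightly as the full-length adaptor, because these plates do not measure affinity. Make no claim that the removed regions cannot bind, because they were not tested alone.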